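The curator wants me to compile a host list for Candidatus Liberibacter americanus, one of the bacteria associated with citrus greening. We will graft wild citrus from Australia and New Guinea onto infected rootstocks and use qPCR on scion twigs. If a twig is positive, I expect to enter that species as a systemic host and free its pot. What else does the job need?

Twigs alone will not support that entry. With the related bacterium Ca. L. asiaticus, several Oceanian citrus genotypes on infected greenhouse Rangpur lime have positive stems without positive leaves, positive regrowth or budwood transmission. Whether that extends to my bacterium is unsettled, so a twig-only positive is unresolved.

I will keep those plants and follow their midribs for 24 months beside sweet orange controls. I will also graft their tips onto healthy sweet orange, testing recipients at 12 and 24 months, and finally cut back and test the 30-day regrowth. Those three results will determine each entry.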